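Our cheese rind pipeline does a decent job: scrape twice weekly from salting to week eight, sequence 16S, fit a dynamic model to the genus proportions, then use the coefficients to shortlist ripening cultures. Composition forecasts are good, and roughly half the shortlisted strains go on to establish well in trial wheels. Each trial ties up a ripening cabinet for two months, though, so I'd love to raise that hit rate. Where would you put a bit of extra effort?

I'd put it into measuring total load. Rind populations grow by orders of magnitude, but a fit to proportions treats load as constant, so it can forecast well yet misrank candidates. Suspect the growth rates first, though swings this large may distort interactions too.

1. Scrape a fixed area, run total 16S qPCR, and refit on copies per square centimetre. If totals divided by their mean have a variance near or above 1, avoid shortlisting on growth rates from proportions. That cutoff is uncertain for rinds, so check whether the new ranking better separates past hits from misses, starting with archived extracts if their areas are known.
2. Add fungal qPCR and surface pH, because deacidification by yeasts and moulds often determines when ripening bacteria can establish.
3. Screen candidates with your resident community on cheese curd agar for 10 to 14 days, in triplicate at your usual salt and temperature. This catches strain differences that genus coefficients miss before you commit a cabinet.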